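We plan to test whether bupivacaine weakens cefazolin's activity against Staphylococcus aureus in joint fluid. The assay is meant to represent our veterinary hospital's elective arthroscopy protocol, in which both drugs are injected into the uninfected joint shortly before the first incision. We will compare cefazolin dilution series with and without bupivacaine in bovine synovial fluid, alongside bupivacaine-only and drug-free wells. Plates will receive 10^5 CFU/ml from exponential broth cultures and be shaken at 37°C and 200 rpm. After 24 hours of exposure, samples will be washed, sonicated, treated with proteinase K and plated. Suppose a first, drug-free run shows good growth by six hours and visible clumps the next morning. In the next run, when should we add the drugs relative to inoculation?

In the hospital protocol, both drugs enter an uninfected joint before the incision. Any staphylococci introduced during surgery therefore arrive in fluid that already contains cefazolin and bupivacaine. That is the encounter I want the plate to reproduce.

The pilot's growth at six hours makes it tempting to wait, but it only shows that the fluid supports the organism. After six hours, the drugs would face a much larger population, and by morning they would face established clumps. I would expect killing to fall toward a floor as those aggregates become tolerant, which could hide antagonism because cefazolin would perform poorly with or without bupivacaine. That would model treatment of an existing infection.

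Would a short delay be harmless? S. aureus can bind fibrinogen and begin aggregating long before anything is visible, so even half an hour might give it protection that a surgical contaminant wouldn't have. Going the other way, adding drugs many hours early invites degradation at 37°C and no longer resembles the protocol. A lead of several minutes should allow mixing and protein binding with negligible loss.

The inoculum is heavier than likely surgical contamination, but a much smaller one would make killing hard to count, while a much larger one could blunt cefazolin through beta-lactamase. At 10^5 CFU/ml, I see no need to change it. Shaking may encourage clumping, but it does so across all wells, and aggregates that form despite the drugs are part of the outcome. Washing should limit drug carryover, and sonication with proteinase K should reduce undercounting.

I would put both drugs into the synovial fluid first, inoculate about ten to fifteen minutes later to approximate the hospital's interval, and count the 24 hours from inoculation. I am quite sure that this order matches the clinical question. As a single safeguard, I would examine processed samples microscopically to confirm that clumps disperse both with and without bupivacaine.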